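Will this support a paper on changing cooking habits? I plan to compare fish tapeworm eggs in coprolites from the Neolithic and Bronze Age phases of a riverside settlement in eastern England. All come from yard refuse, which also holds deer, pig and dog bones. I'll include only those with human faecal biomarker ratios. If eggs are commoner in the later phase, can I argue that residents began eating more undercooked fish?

Not on that evidence alone. An argument about cooking requires the eggs to have passed through people, and dogs also acquire fish tapeworm. At British settlements of both periods, coprolites assigned to humans by lipids can turn out to be rich in dog DNA. If some of yours are canine, the trend could reflect who was fouling the yard.

Check the hosts in both phases, including specimens without eggs. Obtain about 2–4 million shotgun reads from inside each coprolite, and process neighbouring sediment and a blank alongside. Then compare dog and human counts and look for ancient damage in each.

You want damaged human reads with little dog. Fresh-looking dog reads, or a blank with similar levels, point to contamination. Sediment equally rich in dog DNA prevents a verdict, and scant host DNA leaves you with an attribution that must be reported as lipid-only.

Damaged dog reads far above human reads and both controls favour a dog, even though eaten dog tissue could account for them. Report those pieces as possibly canine with both results, remove them, and recalculate the phase comparison before writing about cooking.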